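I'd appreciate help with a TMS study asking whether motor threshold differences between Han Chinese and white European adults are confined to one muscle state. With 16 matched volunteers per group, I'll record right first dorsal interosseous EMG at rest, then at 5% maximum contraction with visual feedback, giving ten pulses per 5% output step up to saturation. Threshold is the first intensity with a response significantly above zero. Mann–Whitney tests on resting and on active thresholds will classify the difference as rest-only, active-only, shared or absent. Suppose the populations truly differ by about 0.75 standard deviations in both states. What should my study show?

A Mann–Whitney test detects a real difference only some of the time, depending on the effect size and the number of people. With 16 per group and a difference of 0.75 standard deviations, power at a two-sided 0.05 level is roughly 50%. Your classification needs both tests to succeed before it returns the correct label, which here is "shared".

If the tests were independent, each of your four labels would appear about a quarter of the time. Resting and active thresholds are usually well correlated within people, so the tests will agree more often than that. Assuming a correlation of 0.7 to 0.8, you would get roughly 40% "shared", 35 to 40% "absent", and 20 to 25% split between "rest-only" and "active-only".

Your study is therefore more likely to give a wrong label than the right one, although both estimated differences will usually point in the true direction. A rest-only result would be especially misleading, because significance in one state and not in the other does not establish that the two effects differ.

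Test the group-by-state interaction directly, for example with a mixed model on log thresholds, and report each group difference and their contrast with confidence intervals. About 30 people per group would give 80% power for each state, and roughly 35 to 40 would give that chance of detecting both. Claiming that the effects are similar in size requires a prespecified equivalence margin and its own sample size calculation.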